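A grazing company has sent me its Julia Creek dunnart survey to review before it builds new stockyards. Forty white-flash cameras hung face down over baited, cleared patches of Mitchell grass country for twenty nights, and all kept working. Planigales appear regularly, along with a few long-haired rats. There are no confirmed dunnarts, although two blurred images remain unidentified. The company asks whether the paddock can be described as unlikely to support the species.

The planigales are reassuring about the equipment, but what matters is how often resident dunnarts come under such a camera. I should expect about a tenth of the nightly box-trap rate. They might avoid the flash or the bare ground, though that is untested.

First I need rates from occupied country. Rough guides are one detection per 2,000 camera-nights and one per 200 box-trap-nights. The evidence is thin and other groups' results are mixed, so I will check by alternating both methods on nearby occupied grids, taking the camera bait away while traps are open.

For each method, I will divide independent detections by working nights to get p, separating camera events by ten-minute gaps.

The chance of any detection is P = 1 − (1 − p)^n. Provisionally, 800 camera-nights at p = 0.0005 gives about 33%, against 98% for box traps at 0.005. So this survey would miss a resident population two times in three. The effort for probability C is ln(1 − C)/ln(1 − p), making 99% cost roughly 9,000 camera-nights or 900 box-trap-nights.

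I will rerun this with the Poisson 95% limits on my reference counts, then with doubtful images included. The company's two blurs also deserve another look. Recaptures, patchiness or a sparser population would make P optimistic, so I want several sites and sessions.

I must also ask about rat numbers. Unpublished observations suggest that in a plague, rats can fill box traps and leave cameras the better choice. Otherwise I will recommend 100 box traps, 50 m apart, baited with peanut butter and bacon, for seven nights per session in the cool, dry season.

My reply will give P and call the survey inconclusive. It supports neither absence nor low numbers.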